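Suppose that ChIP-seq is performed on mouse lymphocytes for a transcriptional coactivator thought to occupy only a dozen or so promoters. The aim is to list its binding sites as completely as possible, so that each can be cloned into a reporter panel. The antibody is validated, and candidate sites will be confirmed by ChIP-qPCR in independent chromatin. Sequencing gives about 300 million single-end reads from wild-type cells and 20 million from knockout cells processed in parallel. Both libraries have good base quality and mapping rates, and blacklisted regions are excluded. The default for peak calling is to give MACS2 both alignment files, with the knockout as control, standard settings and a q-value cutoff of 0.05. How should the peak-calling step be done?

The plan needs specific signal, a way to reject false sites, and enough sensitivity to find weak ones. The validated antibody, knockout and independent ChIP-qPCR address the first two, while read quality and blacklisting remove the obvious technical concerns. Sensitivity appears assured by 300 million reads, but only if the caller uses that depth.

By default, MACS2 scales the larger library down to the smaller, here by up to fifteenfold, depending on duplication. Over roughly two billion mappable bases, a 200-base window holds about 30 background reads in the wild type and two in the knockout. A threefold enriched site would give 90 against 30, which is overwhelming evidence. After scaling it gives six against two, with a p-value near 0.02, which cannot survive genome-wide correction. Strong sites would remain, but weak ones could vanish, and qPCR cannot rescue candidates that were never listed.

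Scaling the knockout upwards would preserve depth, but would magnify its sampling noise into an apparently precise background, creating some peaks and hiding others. Yet the knockout must stay in the comparison, or ordinary promoter artefacts could swamp the qPCR. What needs testing is whether the list depends on how the fifteenfold imbalance is removed, by multiplying the signal down or by randomly discarding reads.

Those operations need not agree, since duplicate filtering happens before scaling and does not act in proportion to depth. That raises a possibility without establishing a cause, a direction or a size. The rest is empirical knowledge that the stated facts cannot supply: with a control this shallow, the whole library may yield only about half the real sites found in a depth-matched fraction of it. This rests on little evidence, but a side-by-side count of peaks from the whole library and its fractions will expose any such loss cheaply.

I would therefore make five random wild-type subsets of 20 to 30 million reads and call each against the knockout at q = 0.05. With so few sites available for model building, I would use --nomodel and set --extsize to the fragment length estimated by strand cross-correlation. Peaks that reappear across the subsets form the candidate list for ChIP-qPCR, whether or not the full-depth run finds them.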